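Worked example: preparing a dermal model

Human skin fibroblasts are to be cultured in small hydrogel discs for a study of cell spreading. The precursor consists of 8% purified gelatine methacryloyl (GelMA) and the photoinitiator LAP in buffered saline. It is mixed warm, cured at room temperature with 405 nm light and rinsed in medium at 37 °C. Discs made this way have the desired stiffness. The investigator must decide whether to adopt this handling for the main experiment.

The handling is appropriate and should be retained. The deciding question is what remains dissolved around the cells once the gel has set. When a precursor includes a small toxic comonomer such as dimethylacrylamide, a short exposure can leave most of it free. Since that compound does much more damage in the warm, such gels are cured and washed at about 4 °C before incubation.

Here the only polymerisable ingredient is GelMA, a large modified protein. There is no small comonomer for cold to protect against. Chilling before exposure could also stiffen this formulation, shifting a property that is already on target and that influences spreading.

Suspend freshly harvested cells in the warm precursor, cast promptly and apply the calibrated light dose at room temperature. Rinse with warm medium and incubate. Hold the bench temperature and the delay before illumination steady so that batches remain comparable. Record viability and cell shape on days 0, 1 and 7, as for any new encapsulation. If survival disappoints, examine light dose, initiator concentration and cell handling.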